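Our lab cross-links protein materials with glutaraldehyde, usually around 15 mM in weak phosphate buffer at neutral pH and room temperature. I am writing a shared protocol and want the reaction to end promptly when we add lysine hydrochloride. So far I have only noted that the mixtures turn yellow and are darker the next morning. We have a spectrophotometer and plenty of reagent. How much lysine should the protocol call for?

Write in 50 mM for 30 minutes, followed by washing, as a provisional instruction. Then measure which concentration works fastest for you.

A huge excess is tempting, but the hydrochloride supplies chloride along with the amine, and added salt seems to hinder the reaction. The rate of coloration can therefore rise and then fall with dose, to the point that 200 mM trails 20 mM. By morning the high doses look alike, which conceals the difference.

1. Adjust your stock to the working pH. Switching to free-base lysine will not avoid the chloride if you neutralize it with hydrochloric acid.
2. Set up replicates containing 20, 50, 100, 150 and 200 mM lysine with your usual glutaraldehyde, buffer, background salt and temperature. Leave out anything that scatters light, and watch for pH drift.
3. Alongside them, run 50 mM lysine hydrochloride with 150 mM NaCl. Slowing toward the highest dose implicates salt, although it cannot separate chloride from ionic strength in general.
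4. Measure absorbance at 437 nm, subtracting the baseline, at five-minute intervals for half an hour and again at one and 24 hours.
5. Divide every reading by the final absorbance on which several high doses agree. This gives apparent conversion, X(t) = A(t)/A∞. Scaling each curve to its own endpoint would flatter a low dose that reacts incompletely.
6. Adopt the concentration with the greatest conversion in the time your materials allow, counting cross-linking and quenching together.
7. Verify on a real sample that stiffness or morphology stays constant after the quench and wash.

Warn users to expect only about three quarters apparent conversion in half an hour, with some cross-linking continuing meanwhile. The starting dose has limited support, so repeat the series for saline buffers and recheck thick samples. Slower yellowing also need not mean slower aldehyde capture. Wherever timing or toxicity is critical, let a direct aldehyde assay decide.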